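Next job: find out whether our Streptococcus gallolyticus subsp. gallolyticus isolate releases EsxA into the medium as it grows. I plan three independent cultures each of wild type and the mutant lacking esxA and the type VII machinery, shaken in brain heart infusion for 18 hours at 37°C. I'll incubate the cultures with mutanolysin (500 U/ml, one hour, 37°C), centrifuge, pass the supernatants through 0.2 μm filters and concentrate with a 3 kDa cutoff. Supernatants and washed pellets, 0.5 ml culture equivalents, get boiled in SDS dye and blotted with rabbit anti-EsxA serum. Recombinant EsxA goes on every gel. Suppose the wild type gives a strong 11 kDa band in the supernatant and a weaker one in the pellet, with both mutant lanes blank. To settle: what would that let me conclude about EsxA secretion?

The step that matters most is adding mutanolysin before you separate cells from medium. It digests streptococcal peptidoglycan, and 500 U/ml for an hour at 37°C is the sort of treatment used to strip walls or prepare cells for lysis. It will release wall-associated protein, and because brain heart infusion offers little osmotic protection, weakened cells can burst and release cytoplasm too. Filtration removes intact cells but passes all of that soluble protein.

Spontaneous lysis over 18 hours might add a little, but a few percent of cells lysing would not make the supernatant band stronger than the pellet band at equal culture equivalents. That would take release of more than half the recoverable EsxA, which is quite plausible after deliberate wall digestion. Any undigested cells may also extract poorly in boiling SDS, further weakening the pellet band.

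The mutant doesn't cancel this error. It lacks esxA, so its lanes will be blank however much it lyses. Together with the recombinant protein, it establishes the band's identity, but it says nothing about how EsxA got out.

Your result would show that the wild type makes EsxA and that much of it is soluble after mutanolysin treatment. It would not establish release during growth or dependence on type VII secretion, even though both may be true. Centrifuge and filter untreated cultures first, preferably including a late exponential sample, and apply mutanolysin only to the washed pellets. Blot both fractions for a cytoplasmic marker such as an RNA polymerase subunit. EsxA in untreated medium with little or no marker would support secretion. To attribute that to the type VII machinery, add an essC-only mutant, which should still make EsxA but retain it in the cells.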